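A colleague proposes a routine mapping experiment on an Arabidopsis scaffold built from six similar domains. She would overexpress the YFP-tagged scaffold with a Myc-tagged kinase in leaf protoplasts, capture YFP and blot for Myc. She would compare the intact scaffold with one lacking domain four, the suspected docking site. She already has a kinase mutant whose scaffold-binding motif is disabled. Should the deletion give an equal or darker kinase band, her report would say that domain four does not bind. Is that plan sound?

The kinase band reflects how much kinase was available, how much scaffold reached the beads and how well the entire remaining scaffold held it. Removing one domain can change more than one of these.

The proposed conclusion therefore goes too far. For overexpressed talin1 in COS-7 pulldowns, deleting the R8 domain increases recovery of Caskin2, a partner that R8 binds directly. That result cannot be assumed for a plant scaffold, but the same behaviour here would make her discard a true docking site. I recommend these revisions.

1. Run YFP alone, intact scaffold and deletion together, each with normal kinase and the motif mutant, giving six samples.
2. Confirm similar kinase inputs and divide bound kinase by captured bait. If the darker band is explained by extra bait, use the corrected value.
3. If corrected binding falls, conclude that domain four contributes.
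4. If the deletion also recovers mutant kinase above the YFP background, suspect a sticky protein or a second interface and go to step 7.
5. If binding persists or rises and still needs the motif, keep domain four on the list and seek other sites. Model the motif against each domain separately in AlphaFold Multimer, looking for low predicted aligned error between chains across the five top models. Use the ranking only if it distinguishes a known binder from a non-binder.
6. Pull down with fragments covering domain four, the new candidates and a predicted non-binder. A positive fragment implicates only a region, and another protein in the lysate could bridge the interaction.
7. Test purified, unmutated domain four against both purified kinases. Binding that requires the motif demonstrates a direct site.

She should proceed with the six samples and exclude domain four only after testing it by itself.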